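A domain swap is meant to make a receptor uncleavable, so that the need for cleavage can be tested. The swap that works for fly Robo1 leaves Robo3 still cleaved in cultured cells, for unknown reasons, and abolishes binding to a partner that raises its surface level. Weak signalling could then be wrongly blamed on lost cleavage.

A design borrowed from a relative may thus remove something its user never meant to touch.

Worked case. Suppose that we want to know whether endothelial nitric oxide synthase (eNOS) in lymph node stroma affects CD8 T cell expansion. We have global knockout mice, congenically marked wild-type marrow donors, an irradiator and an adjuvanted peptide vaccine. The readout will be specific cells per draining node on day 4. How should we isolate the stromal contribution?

The customary design, wild-type marrow in irradiated knockouts, is our borrowed swap, and it too may disable supporting machinery. Receptors must reach the surface to signal, and lymphocytes must reach the node to expand. Since eNOS regulates vessel tone, poor recruitment could pass for a requirement in proliferation.

Hosts lacking the related inducible enzyme, iNOS, can fail to trap lymphocytes after irradiation although intact knockouts do not, reversing the apparent effect on expansion. That evidence is limited, and for eNOS it only justifies checking.

Make both host types, keep unirradiated mice of both genotypes, and leave some of each group unvaccinated. Calculate vaccinated over unvaccinated geometric mean node cellularity for each. Read specific counts as expansion only when swelling is comparable. Otherwise, consider conditional stromal deletion without irradiation.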